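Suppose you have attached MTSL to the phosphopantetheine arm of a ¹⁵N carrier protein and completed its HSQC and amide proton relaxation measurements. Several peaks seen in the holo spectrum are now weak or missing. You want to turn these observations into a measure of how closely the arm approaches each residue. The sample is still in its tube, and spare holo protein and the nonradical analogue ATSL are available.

**1. What should supply the diamagnetic rates?**

Use the sample already in the tube, because reduction alters MTSL by a single hydrogen. Incubate it with fivefold excess ascorbic acid, from a 200 mM stock, for two hours at 25 °C. Avoid DTT and TCEP, which cut the label off. Confirm the pH and complete peak recovery, measure again, and calculate Γ₂ = R₂(paramagnetic) − R₂(reduced).

**2. Why might ATSL mislead you, even with a perfect mass spectrum?**

Its slightly different head group can hold the arm in two long-lived states, probably docked on the surface. Conformers weigh the same, yet they can give separate NMR peaks at the very residues you need. Either peak holds only about half the signal, so intensity ratios come out roughly twice too high and distances are overestimated.

**3. How would you judge whichever reference you made?**

Superimpose it on the holo spectrum, count the peaks and reject it if they are doubled. Evidence for ATSL failure is limited, so ATSL that passes inspection remains usable for an ascorbate-sensitive protein.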